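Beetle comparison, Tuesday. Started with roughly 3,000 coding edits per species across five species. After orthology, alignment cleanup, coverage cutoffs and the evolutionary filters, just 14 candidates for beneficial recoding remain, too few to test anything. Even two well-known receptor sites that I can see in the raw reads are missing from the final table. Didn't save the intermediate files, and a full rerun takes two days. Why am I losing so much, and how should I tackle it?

Losing both receptor sites makes me suspect the pipeline, so trace those two before rerunning. Extract their genes and reads in all five species, add about 20 other edited genes, and run that subset, saving every stage. Where they vanish should separate these causes:

1. The filters may compound too harshly. If a site passes in each species 60% of the time, requiring all five keeps only 8%, before any real turnover. Require three species and treat low coverage as missing data.

2. Coordinates may break after trimming or strand conversion. Check that each edit still maps to an A on the coding strand, and carry a column map through cleanup.

3. Orthology or cleanup may discard them, since receptor families and alternative exons fare badly under single-copy rules. Use gene trees and matching isoforms.

4. An evolutionary filter may reject real candidates, for example by excluding sites with genomic G in another species or edits that restore an ancestral amino acid. Both show only that G has been tolerated, so make those rules annotations. Whether such editing beats genomic G is unsettled, so compare results with and without these sites.

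While the subset runs, check the 14 survivors, as all lying on one strand suggests a strand bug. Then rerun once, keeping every site with a pass or fail flag per filter. If the losses prove legitimate, test recoding against synonymous editing across each species' full set, and keep the 14 for follow-up.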